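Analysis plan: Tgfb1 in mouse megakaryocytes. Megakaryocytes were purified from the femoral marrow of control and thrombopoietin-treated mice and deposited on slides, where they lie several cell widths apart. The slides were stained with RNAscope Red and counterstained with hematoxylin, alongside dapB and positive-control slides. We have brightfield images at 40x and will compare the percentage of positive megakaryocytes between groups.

Scoring will be done in brightfield. Red dots can be hidden where small cells with dark nuclei are packed together, as in intact marrow, and such slides need the red product imaged by fluorescence before any cell is called negative. Our cells are large and lie apart, so their ample cytoplasm is in clear view. We will therefore count dots per cell in the existing images, set the positivity cutoff from dapB, confirm RNA preservation with the positive control, and compare groups using one percentage per mouse.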